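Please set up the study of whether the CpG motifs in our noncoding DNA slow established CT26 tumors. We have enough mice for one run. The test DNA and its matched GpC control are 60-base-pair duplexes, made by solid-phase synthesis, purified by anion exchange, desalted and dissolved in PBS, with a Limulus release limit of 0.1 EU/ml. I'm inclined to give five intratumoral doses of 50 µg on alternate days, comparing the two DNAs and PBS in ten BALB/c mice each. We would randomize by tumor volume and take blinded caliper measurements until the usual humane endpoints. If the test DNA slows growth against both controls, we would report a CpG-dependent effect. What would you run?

With only one run, I need to know whether anything besides CpG could make the test DNA beat both controls. A 60-base-pair duplex is long enough to activate cGAS if it reaches the cytosol, but that sensing is largely independent of sequence, so the GpC duplex should share it. Repeated needle injury and injection volume are common to all three arms. Either could affect growth, but neither should produce the separation I require.

Contamination looks unlikely too. Solid-phase synthesis avoids the bacterial material that accompanies plasmid preparations, and at the release limit a 50 µl injection would carry at most 0.005 EU. I can't see that shifting an established tumor, and anion exchange followed by desalting leaves little reason to suspect synthesis residues. Further cleanup would only cost material.

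The more credible risk is a weak effect. Unformulated duplex DNA may be degraded quickly and taken up poorly, and CT26 growth varies enough that ten mice per arm could miss a modest benefit. Still, five local doses of 50 µg make a fair test. Adding a carrier or changing the backbone would test a different product, and a carrier might amplify sequence-independent sensing enough to hide the CpG contribution. A negative result would apply to this DNA at this regimen, which I can accept. I would need a TLR9 blockade arm to name the receptor, but my claim concerns only the motifs.

I'll run the study as proposed, with ten mice each on test DNA, GpC DNA and PBS, randomized by tumor volume, dosed five times on alternate days and measured blind to the humane endpoints. If the growth curves show slowing against both controls, I'll report a CpG-dependent effect.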